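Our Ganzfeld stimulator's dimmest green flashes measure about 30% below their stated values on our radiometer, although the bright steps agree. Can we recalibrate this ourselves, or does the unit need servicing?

You can probably handle this yourselves, but check the measurement before changing the calibration. With the bright steps agreeing, my first suspect is the radiometer, which may be losing part of a weak, brief flash. Next comes a real error in the stimulator's lowest range, where LED output is least proportional to current or pulse width.

1. Warm up both instruments, darken the room, cover indicator lights and zero the meter. Place the detector at eye position and use integrating mode. Check that the units match, particularly photopic versus scotopic.

2. Test the meter by measuring a bright flash that reads correctly through a calibrated neutral density filter, chosen to bring it down to the troublesome level. Keep the duration similar if possible. If this also reads 30% below the expected value, the meter is at fault, and you should borrow a more sensitive one.

3. If the meter passes, measure every dim step, integrating 20 to 100 flashes and subtracting an equally long dark reading. A sudden change in the error between steps points to one LED range or attenuator. An error that grows as pulses shorten points to pulse timing.

4. If the shortfall is real and repeatable, back up the calibration file and run the manufacturer's user calibration, if your model has one. Otherwise, make a lookup table of measured values. Requesting about 1.43 times the target should compensate, but remeasure in case that crosses a range boundary. Avoid a global correction, which would spoil the bright steps.

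5. Arrange servicing if output is erratic, keeps falling or fails the self-test, or if you need certified calibration. Meanwhile, you can produce dim flashes with a verified brighter setting and neutral density filters, provided no light leaks around them.

A 30% shortfall is about 0.15 log units, enough to shift threshold and sensitivity estimates. Existing data can usually be replotted against measured strengths if the error has been stable.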